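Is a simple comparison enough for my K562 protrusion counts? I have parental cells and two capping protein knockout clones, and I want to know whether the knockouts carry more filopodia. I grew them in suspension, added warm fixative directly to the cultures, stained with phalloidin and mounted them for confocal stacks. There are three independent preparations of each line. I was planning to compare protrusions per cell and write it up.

Go ahead with the comparison you planned. Code the files so that you score blind, confirm that the actin signal is not saturated, and count thin projections through each whole stack. Trace lengths from the cell surface to the tip in three dimensions, since flattening a round cell hides some projections and shortens others. Average within each preparation, then report each clone minus parental with a confidence interval.

There is a setting where one culture condition would be too little. Fibroblasts without capping protein can anchor so firmly to fibronectin that they fill with stress fibers and focal adhesions and show no surplus of filopodia. Someone getting a negative result there should also test bare glass and poly-L-lysine before believing it.

Your cells, however, were floating when they were fixed. Their shapes were set before they met a slide, so substrate adhesion cannot have suppressed anything, and a coating series would answer a different question. Describe your result as applying to suspended K562 cells, and call the structures filopodia-like, because phalloidin also labels microvilli.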